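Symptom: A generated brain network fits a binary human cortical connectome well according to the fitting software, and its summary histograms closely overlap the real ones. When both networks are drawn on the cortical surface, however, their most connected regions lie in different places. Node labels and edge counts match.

Check whether the software uses max(KS), the worst distributional mismatch across degree, clustering, betweenness and edge length. With lengths preserved, it punishes misplaced short edges more than misplaced long ones, although long ones shift hubs more. A low value mainly reflects local structure.

Test distant wiring separately. Bin edges at roughly 30 and 90 mm, and divide shared edges by empirical edges in each bin. Also compute the rank correlation of node degrees. If long-edge recovery and that correlation are near zero, reconsider the wiring rule before tuning further.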